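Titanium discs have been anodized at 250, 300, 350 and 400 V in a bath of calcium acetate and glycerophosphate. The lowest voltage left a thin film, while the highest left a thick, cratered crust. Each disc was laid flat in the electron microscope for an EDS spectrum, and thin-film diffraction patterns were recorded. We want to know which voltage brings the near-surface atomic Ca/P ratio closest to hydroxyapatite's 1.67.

Start from where the X-rays originate. At 12 kV, the beam reaches roughly 1–1.5 µm into dense apatite, and farther through pores. A spectrum from above therefore blends a thin calcium phosphate layer with the titania-rich material underneath.

The X-rays must then escape. Quantification assumes flatness, but rough features may absorb extra phosphorus X-rays, and surface deposits may add calcium. These explanations are untested, but face-on ratios can exceed cross-sectional ones by up to about 0.5. Because the excess varies, rankings can reverse and no single correction works.

We therefore need flat geometry and a chosen depth, which a polished perpendicular section provides. Run at least three line scans per voltage at 12 kV, from metal into mounting resin. Average the coating's outermost 2 µm, omitting voids and resin. Narrow this window to avoid the inner layer, using 0.5 µm for films around 1 µm thick. For each scan:

Ca/P = mean calcium atomic percent ÷ mean phosphorus atomic percent.

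Compare means and spreads. Absolute accuracy is unproven, so check against diffraction. Report face-on values too, since wet polishing may dissolve calcium salts.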